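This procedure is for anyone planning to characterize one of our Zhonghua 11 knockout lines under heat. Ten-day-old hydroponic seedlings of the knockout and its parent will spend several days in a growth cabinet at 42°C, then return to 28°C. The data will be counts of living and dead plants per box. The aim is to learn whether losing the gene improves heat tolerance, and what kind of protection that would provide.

Seedlings in this assay die partly from shoot water loss, even with their roots submerged. Zhonghua 11 survives better in saturated air than at 65% relative humidity, and saturated air narrows the lead of a water-conserving mutant. A run at one humidity can therefore make water saving look like general heat tolerance.

1. Heat both genotypes at 65% and at 100% humidity, with replicate boxes in each. This is the essential comparison. Leaving the cabinet at its usual 65% does not keep drying constant, because warming from 28°C to 42°C more than doubles the vapor pressure deficit, the air's drying power.

2. Give each box 4.5 liters of solution and replenish it daily, so that the roots never run short.

3. Log leaf and solution temperatures in both treatments. You need these to separate differences in drying from differences in heating.

4. Sample leaves from spare plants at intervals through 36 hours, since the lines can take a day to diverge. Weigh the leaves immediately, soak them overnight, blot and weigh them turgid, then dry them and weigh again. Relative water content is 100 × (fresh weight − dry weight)/(turgid weight − dry weight).

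5. Remove separate boxes after three and four days of heat. Score survival after ten days of recovery, when lasting injury is clear.

6. If both lines approach full survival in saturated air, repeat with a longer exposure. Any milder treatment can shrink a gap by letting nearly everything live.

7. Read survival and leaf water together. If the knockout stays wetter at 65% and its lead narrows in saturated air, with survival below the ceiling and heating comparable, report that water retention contributes. If a lead remains in saturated air, follow up that portion as possible protection by another route.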